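**Precision that depends on a choice**

One partly unfolding peptide can decide which force field, or model of atomic interactions, wins a simulation benchmark. Further runs of that molecule may tighten the error bars, but they say nothing about whether other proteins would reverse the ranking.

Brain imaging has a related difficulty. Two formulas for axon radius, applied to the same diffusion scan, ought to agree. Each can be highly repeatable while remaining offset from the other, possibly because both neglect glial cells. In either case, repetition leaves a consequential choice untouched, and its uncertainty goes uncounted.

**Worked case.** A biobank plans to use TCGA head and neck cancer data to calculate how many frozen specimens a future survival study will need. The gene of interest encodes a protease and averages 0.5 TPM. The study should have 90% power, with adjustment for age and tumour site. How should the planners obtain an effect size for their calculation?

Any effect size will be conditional on an expression pipeline, as the ranking was on a molecule and the radius on a formula. Imaging is the closer match, since the alternative can be tried on the same people. For weakly expressed genes, standard TCGA quantifications may correlate at only about 0.4, possibly because annotation and read assignment compete with real variation. The direction of the resulting shift is unpredictable. Too large a planning effect would leave the study underpowered, while one near zero might get it abandoned.

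The planners should download GDC STAR and legacy RSEM values from UCSC Xena, without logging them again, and nominate a primary source in advance. They should match patients and calculate correlations and median-split agreement. Within that set, each source is standardised as z = (x − mean)/SD and entered into an identical Cox model. The protocol should give the agreement statistics, both hazard ratios with intervals, and the sample size that each implies, stating plainly if feasibility depends on the pipeline.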